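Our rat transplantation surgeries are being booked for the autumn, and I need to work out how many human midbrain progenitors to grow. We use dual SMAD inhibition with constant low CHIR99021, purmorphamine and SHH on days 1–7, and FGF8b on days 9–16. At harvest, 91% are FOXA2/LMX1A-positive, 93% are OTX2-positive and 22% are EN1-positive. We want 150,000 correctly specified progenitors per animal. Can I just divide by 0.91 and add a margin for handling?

No, because FOXA2 and LMX1A are widespread even when midbrain identity is incomplete. Divide by the fraction of all nuclei that co-express EN1 and LMX1A. Yours is at most 0.22, which would mean roughly 680,000 cells or more per rat, most of them lacking EN1.

Try to improve that fraction before scaling up. Ending purmorphamine on day 7 may be holding it down, even though FOXA2 looks excellent. Split at least three differentiations between your current schedule and 2 µM purmorphamine from day 1 through day 16. Change nothing else, and stain both arms on day 16. Expect any benefit to appear in EN1, with the other percentages barely moving.

Take forward whichever arm dependably gives more double-positive cells with FOXA2 preserved. Check for OTX2 co-expression, low GBX2 and KROX20, and retention of EN1 and FOXA2 in matured TH neurons. Then divide 150,000 by the new fraction and add your margin.

The duration effect has not been widely reproduced, and longer exposure is not itself proven to improve grafts, so assess graft outcome directly.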